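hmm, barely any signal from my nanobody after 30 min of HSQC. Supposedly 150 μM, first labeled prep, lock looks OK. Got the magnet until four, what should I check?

My first bet is a setup problem or less labeled protein than you think, since a 150 µM nanobody should give a clear HSQC in 30 minutes. A good lock says little about either.

Retune and match both 1H and 15N, calibrate the proton 90° pulse, and record a water-suppressed 1D with 128 scans. Look for amides and for methyls near or below 0.5 ppm.

If the protein signals are strong and dispersed, run the same HSQC on the facility's labeled standard. If that fails, load a known good parameter set and check nitrogen pulses, offset and gradients. If it works, suspect poor labeling. Compare 1Ds with and without 15N decoupling, since labeled amides collapse from roughly 90 Hz doublets. Confirm later by intact mass, and check the medium for unlabeled nitrogen.

If the 1D is weak, remeasure A280 on a spun aliquot and run a gel, as protein may have been lost in the concentrator. Broad signals suggest aggregation, so try dilution or 150 mM salt and 35 °C. Check the pH too, because above about 7.5 amides fade, and pH 6 to 6.5 is better.

Give these checks 45 minutes. If the sample is just dilute, concentrate it and spend the remaining time on a SOFAST-HMQC. If it's unlabeled, save a good 1D, which still shows whether it's folded.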